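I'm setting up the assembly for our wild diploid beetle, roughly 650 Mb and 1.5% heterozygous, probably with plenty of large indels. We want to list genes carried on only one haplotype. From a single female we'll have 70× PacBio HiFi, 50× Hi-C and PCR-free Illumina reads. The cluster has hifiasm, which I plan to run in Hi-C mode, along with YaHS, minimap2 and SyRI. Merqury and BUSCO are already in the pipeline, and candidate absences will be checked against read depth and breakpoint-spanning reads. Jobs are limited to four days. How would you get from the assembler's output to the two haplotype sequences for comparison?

At 1.5% heterozygosity, with about 35× HiFi per haplotype and Hi-C from the same female, hifiasm should have ample information for phasing. It will write hap1 and hap2 contig graphs, so the question is how much processing those need.

Suppose the comparison yields many genes on only one haplotype. What else would give that list? A gap in the other assembly would, as would both alleles being placed in one haplotype. The planned checks address these well. A real hemizygous segment should have about half the usual diploid depth, with reads spanning the deletion junction, while a falsely missing one should lack that combination. Merqury and BUSCO will expose broader imbalance. A female also avoids X versus Y differences under the usual beetle sex systems.

Could processing itself create absences? An extra round of duplicate purging could remove real paralogues or repeat-rich sequence from one side. Hifiasm has already separated the alleles, so I see no reason to add it. Short-read polishing likewise offers little at this HiFi depth and risks mixing alleles.

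Suppose instead that almost nothing differs. Collapse of the two haplotypes could explain it, but is unlikely at this divergence and would show in the k-mer spectra. Filling one assembly's gaps from the other would erase true differences, and scaffolding one against the other would impose its structure. With Hi-C available, neither is necessary. Occasional phase switches could change which haplotype carries a gene, but would generally leave its hemizygous status intact.

The four-day limit should be comfortable for 650 Mb on a typical multicore node, with assembly and scaffolding submitted separately.

Convert the hap1 and hap2 p_ctg GFA files directly to FASTA, map the Hi-C reads to each, and scaffold each independently with YaHS. Use minimap2 to pair and orient homologous chromosomes, then align them for SyRI, retaining unplaced contigs in the gene search. Those two scaffolded sets are your haplotypes, and the validation you have already planned is sufficient.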